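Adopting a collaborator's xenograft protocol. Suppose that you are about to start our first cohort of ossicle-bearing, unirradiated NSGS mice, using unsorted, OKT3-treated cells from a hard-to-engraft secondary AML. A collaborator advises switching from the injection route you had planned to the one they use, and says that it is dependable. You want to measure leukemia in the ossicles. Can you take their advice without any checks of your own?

Follow the advice if it is to inject intravenously, but verify it, because findings vary among labs.

1. Give 1 µg OKT3 per million cells and inject by vein. In these hosts, T cells controlled by this route can expand after ossicle or bone injection, causing graft-versus-host disease.
2. Split one T-cell-rich preparation between routes, using 3–5 mice each. Compare blood CD3 every 2–4 weeks and final ossicle engraftment, since some groups find local delivery faster.
3. Keep intravenous delivery as standard, because one trouble-free sample cannot clear the rest.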